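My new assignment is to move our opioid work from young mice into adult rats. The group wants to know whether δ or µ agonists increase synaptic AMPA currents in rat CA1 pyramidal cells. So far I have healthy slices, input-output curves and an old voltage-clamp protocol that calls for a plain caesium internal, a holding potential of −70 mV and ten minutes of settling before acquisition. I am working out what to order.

A patched neuron loses its polyamines to the pipette, and that alone can swell AMPA currents at negative potentials. Because δ agonists and tianeptine seem to enhance transmission by undoing postsynaptic polyamine block, the old protocol could hand me a false negative. Spermine goes at the top of my order, for use at 100 µM internally.

The support comes largely from juvenile mice and is inconsistent across groups, so I must check it in rats. I will drop the settling period and alternate supplemented and plain internals, with GABA-A and NMDA receptors blocked. For each cell, I will calculate the mean EPSC at 10–15 minutes over the mean in the opening 30 seconds. Ratios well above one only with plain internal would implicate washout. Then I will give the agonist 10–20 minutes to act.

I cannot assume spermine will reveal a µ effect. Some µ agonists only reduce inhibition even in intact cells. I will therefore order enough picrotoxin to run field recordings with and without it, and see whether any enhancement survives.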